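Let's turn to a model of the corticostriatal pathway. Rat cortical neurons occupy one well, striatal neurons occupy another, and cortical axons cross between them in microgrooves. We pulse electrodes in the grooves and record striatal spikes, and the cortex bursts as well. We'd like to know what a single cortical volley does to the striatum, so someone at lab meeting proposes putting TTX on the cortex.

Notice that the stimulated axons lie in grooves opening directly into the drugged well. TTX can seep in, even against counterflow, and erase most evoked responses. Spontaneous striatal firing won't tell you whether those axons conduct.

So give the cortex CPP and CNQX, at 50 µM each. Its excitatory synapses stop working, yet its axons remain excitable. Keep the striatal fluid about 2 mm higher, wait 20 minutes, and pulse again. Evidence across preparations is sparse, so verify against your baseline that the cortical response has gone and the striatal one remains.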